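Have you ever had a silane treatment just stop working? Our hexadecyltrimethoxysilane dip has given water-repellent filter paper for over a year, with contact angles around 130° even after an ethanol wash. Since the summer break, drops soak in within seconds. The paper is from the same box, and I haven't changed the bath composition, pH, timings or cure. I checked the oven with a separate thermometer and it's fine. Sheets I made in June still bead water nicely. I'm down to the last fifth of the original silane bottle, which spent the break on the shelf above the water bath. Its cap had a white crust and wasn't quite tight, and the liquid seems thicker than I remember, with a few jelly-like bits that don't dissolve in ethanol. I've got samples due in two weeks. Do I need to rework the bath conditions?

No, keep your bath conditions and order fresh silane today. The crust, thickening and insoluble gel strongly suggest that moisture got past the loose cap and polymerised it, leaving little that can bond to paper. Filtering or adding more won't reliably rescue it.

- To confirm, run fresh and old silane side by side, with a June sheet as your reference. Cure, wash with ethanol and test with drops. A borrowed bottle could settle it in a day.

- If fresh silane also fails, remake the bath in clean glassware with new ethanol, water and acid, and check the pH meter against fresh buffers, since electrodes can dry out over a break.

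- If delivery takes more than a week, borrow octadecyltrimethoxysilane or dodecyltrimethoxysilane and try it at the same molar concentration, provided your samples allow a substitute. Both should repel water, though the longer one dissolves less readily.

Two weeks should be enough, especially if you cut and label the paper while you wait. When the new bottle arrives, split it into small, dry vials with PTFE-lined caps, flush with nitrogen if you have it, and keep them in a desiccator well away from the water bath. One loose cap will then cost you only one vial.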